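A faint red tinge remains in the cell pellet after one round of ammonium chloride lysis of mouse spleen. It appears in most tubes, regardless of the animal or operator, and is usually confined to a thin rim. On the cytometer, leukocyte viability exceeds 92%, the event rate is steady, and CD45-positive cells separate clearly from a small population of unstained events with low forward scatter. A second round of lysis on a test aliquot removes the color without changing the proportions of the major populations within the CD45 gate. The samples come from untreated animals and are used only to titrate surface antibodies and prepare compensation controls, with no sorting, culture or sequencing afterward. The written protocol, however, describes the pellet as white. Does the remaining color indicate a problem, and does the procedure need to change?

No, the color does not indicate a problem, and one round of lysis is enough. A thin red rim is common with spleen, because it takes only a few surviving red cells to tint a pellet. Those cells, along with some debris, are the likely source of your small unstained population with low forward scatter.

Your checks already cover what matters for titration and compensation: viability is good, the leukocytes separate clearly, and further lysis leaves their proportions unchanged. A routine second round would add time and could cost you cells. Just keep the small events outside your scatter gate, including in single-stain tubes without CD45.

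I'd update the protocol to read, "The pellet should be pale. A faint red rim is acceptable." Reserve repeat lysis for a pellet that stays red throughout or a sample in which red cells obscure the leukocyte gate.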